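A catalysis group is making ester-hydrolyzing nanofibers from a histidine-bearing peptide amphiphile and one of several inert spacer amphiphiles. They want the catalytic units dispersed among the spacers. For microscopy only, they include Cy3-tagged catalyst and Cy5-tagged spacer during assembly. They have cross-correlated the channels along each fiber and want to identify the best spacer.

Write the observed correlation as C = M + b, where M reflects untagged mixing and b is the tags' influence. Between spacers, ΔC = ΔM + Δb. Because each monomer may respond differently to its tag, Δb need not vanish, however many fibers are counted. Exchanging Cy3 and Cy5 leaves M fixed, so image both arrangements: changed means or distributions expose b. Their average may still contain bias. Consequently, choose using untagged fibers, requiring both circular dichroism that deviates from the mole-fraction-weighted pure signals and converging hydrogen/deuterium exchange curves for catalyst and spacer.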